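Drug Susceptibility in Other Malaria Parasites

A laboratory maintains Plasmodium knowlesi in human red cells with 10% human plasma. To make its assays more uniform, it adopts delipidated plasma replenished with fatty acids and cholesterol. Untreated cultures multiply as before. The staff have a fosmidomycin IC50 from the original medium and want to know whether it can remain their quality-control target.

Equal growth does not establish equal sensitivity, because prenol salvage matters only once isoprenoid synthesis is inhibited. In P. falciparum, 10% plasma supplies enough protective lipid, probably geranylgeraniol, that delipidation cuts the fosmidomycin IC50 roughly threefold. For P. knowlesi, this expectation needs testing. Assay whole and delipidated portions of each donor's plasma together, centering the delipidated series on one third of the old IC50. Calculate IC50(whole)/IC50(delipidated) per donor, take the geometric mean, and set targets by medium. Regard neither delipidated plasma nor lipid-rich albumin as salvage-free, since both can leave prenols available.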